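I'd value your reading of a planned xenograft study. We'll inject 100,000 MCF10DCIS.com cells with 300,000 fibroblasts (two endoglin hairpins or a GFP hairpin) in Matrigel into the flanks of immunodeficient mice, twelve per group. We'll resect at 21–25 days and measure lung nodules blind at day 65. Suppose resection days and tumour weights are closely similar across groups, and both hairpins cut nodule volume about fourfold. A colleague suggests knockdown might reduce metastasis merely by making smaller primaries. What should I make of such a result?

Let's draw the colleague's proposed chain: endoglin knockdown in fibroblasts gives a smaller primary, which sheds fewer cells, which gives less tumour in the lung. It is a reasonable idea, because fibroblasts can support growth of these xenografts. But we have measured the middle link. The tumours weigh about the same and come out at about the same time, so they also have the same interval for lung outgrowth before day 65. If seeding scales roughly with mass, we would need primaries around fourfold smaller to explain the result. Even a steeper relationship would require a gap that we would see on the balance.

Could equal weights conceal different amounts of carcinoma, or different earlier growth? We do start with three fibroblasts per tumour cell, and weight includes stroma and residual Matrigel. However, the carcinoma cells expand greatly over three weeks, while co-injected fibroblasts generally dwindle. We would need most of the carcinoma to be replaced by something else, or a large early lag followed by exact catch-up, with both hairpins. Neither is likely, and sections of the resected tumours would readily show a change in composition.

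Then we ask whether the hairpins are hitting something else. Two independent sequences giving the same reduction against the GFP control make an off-target explanation unlikely, given that both lower endoglin.

So we should read this as evidence that fibroblast endoglin promotes lung metastatic burden in this model independently of primary tumour size. The colleague's explanation does not fit the matched weights and resection days. Because the manipulated cells were placed in the primary, an effect on invasion or dissemination before resection is the likeliest route, although nodule volume alone does not identify the step. We would next separate nodule number from individual nodule size, and examine invasion at the tumour margin and circulating tumour cells at resection.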